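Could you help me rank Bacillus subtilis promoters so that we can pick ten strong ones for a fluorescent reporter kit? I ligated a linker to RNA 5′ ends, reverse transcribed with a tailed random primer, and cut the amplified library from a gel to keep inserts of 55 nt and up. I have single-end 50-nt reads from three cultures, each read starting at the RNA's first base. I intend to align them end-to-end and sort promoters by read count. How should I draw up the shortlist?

Gel-purified libraries can contain many inserts shorter than the slice implies, and about half the reads may run into the 3′ adapter. End-to-end alignment rejects most of those, while recovering and pooling them could favor promoters that mainly yield short products. Build your ranking this way.

1. Search the raw reads for your primer's tail, in the orientation it would be read, and plot where it begins.
2. Trim it from the 3′ side only, record insert lengths, and align both trimmed and adapter-free reads.
3. Shorten the failures from the 3′ end, base by base, until they match exactly. Stop near 14–16 nt, below which chance matches become troublesome.
4. Count first bases by strand, separating full-length reads, adapter-confirmed short inserts and other rescued prefixes.
5. Rank promoters by full-length counts per million in each culture, with the short counts alongside, and confirm the order using unique matches.

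Choose promoters that stay high in all three cultures. Short inserts might be abortive transcripts, but random priming also creates them, so let the reporter settle doubtful candidates.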